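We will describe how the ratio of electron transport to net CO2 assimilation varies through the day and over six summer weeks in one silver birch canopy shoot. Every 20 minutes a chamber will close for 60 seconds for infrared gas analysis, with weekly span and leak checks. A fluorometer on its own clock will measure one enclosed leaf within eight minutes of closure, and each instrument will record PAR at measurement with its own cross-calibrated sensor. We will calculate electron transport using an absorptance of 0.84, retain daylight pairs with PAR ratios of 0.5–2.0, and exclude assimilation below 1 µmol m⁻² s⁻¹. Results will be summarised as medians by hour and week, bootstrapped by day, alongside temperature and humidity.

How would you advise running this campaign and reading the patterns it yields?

A passing cloud could put an accepted pair's ratio out by up to roughly twofold, though less near light saturation. To distort the medians, however, mismatches would have to favour one direction. Clouds brighten and dim either reading about equally often, and the sun's elevation changes light little in eight minutes, except near dawn and dusk, which the assimilation cutoff largely removes. With up to 126 pairs per hour of day, mismatch mainly adds scatter, which the bootstrap captures.

Run the campaign as designed. Read the ratio as a relative index, with rises on hot, dry afternoons or weeks consistent with stomatal closure and more electrons going to photorespiration and other sinks.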